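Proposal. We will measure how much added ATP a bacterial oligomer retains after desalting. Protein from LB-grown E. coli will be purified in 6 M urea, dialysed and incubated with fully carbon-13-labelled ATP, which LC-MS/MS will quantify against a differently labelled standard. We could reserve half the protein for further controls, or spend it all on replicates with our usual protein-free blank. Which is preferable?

Review. Everything above the blank will be called binding, which overstates matters whenever a second source feeds the same signal. Coral fertilisation counts can exaggerate mating between colonies in this way, because self-fertilised eggs are counted too. The candidate here is ATP, probably from the host, which can stay with a protein through urea and dialysis and is absent from protein-free blanks.

To inflate the result, however, it must register as the added compound. Cells grown in LB make effectively no fully labelled ATP, so their nucleotide falls at a different mass. Take the second option: run the replicates, subtract the protein-free blank and divide by recovered monomer.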